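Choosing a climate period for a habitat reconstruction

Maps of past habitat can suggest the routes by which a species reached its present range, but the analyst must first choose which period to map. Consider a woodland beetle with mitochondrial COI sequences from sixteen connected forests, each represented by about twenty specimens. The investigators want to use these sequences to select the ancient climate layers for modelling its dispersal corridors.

The choice of layers depends on the expansion date. Where pairwise differences show two nonzero modes, a single spatial expansion model may escape rejection although τ reflects only the dominant mode. Averaging across forests can then select a period when nothing happened.

First compare fitted and observed distributions for each forest, and inspect the pooled distribution. If two modes recur, judge them against simulations of one and two expansions. Select layers for each supported episode, spanning plausible mutation rates. Such dates remain provisional without nuclear evidence, because old subdivision can leave similar modes.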